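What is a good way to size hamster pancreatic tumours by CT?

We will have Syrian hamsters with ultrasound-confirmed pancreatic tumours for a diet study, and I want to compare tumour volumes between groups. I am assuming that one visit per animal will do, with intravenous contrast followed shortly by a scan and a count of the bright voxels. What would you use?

Try Fenestra LC, injected intravenously a day before imaging. This liver agent accumulates in primary KPC mouse tumours, which on SARRP cone-beam CT are unclear after an hour but irregularly bright after 24. Trace whole masses, because counting bright voxels could miss dim tumour.

Hamsters need a check first. Image a few before and 24 hours after injection, then scan their excised tumours beside liver, kidney and surrounding tissue. Adopt the two-visit schedule if the enhancement corresponds to the tumour and marks it off from its neighbours.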